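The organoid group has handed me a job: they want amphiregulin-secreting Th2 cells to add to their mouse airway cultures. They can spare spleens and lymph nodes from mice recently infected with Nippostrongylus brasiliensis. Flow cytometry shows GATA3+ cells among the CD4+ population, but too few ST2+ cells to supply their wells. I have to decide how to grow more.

Since infection has done the priming, I will give total CD4+ cells just 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 for five days. My habitual anti-CD3/CD28 coating stays out, because it reduces both the proportion and the yield of tissue-like ST2+ cells despite IL-33. I need neither IL-4 nor anti-IFN-γ, and would add TSLP only alongside IL-25.

This behavior is known only from Heligmosomoides polygyrus infection. Before promising anything, I will check GATA3+ST2+FOXP3− numbers and supernatant amphiregulin against antibody-stimulated and IL-2-only wells.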